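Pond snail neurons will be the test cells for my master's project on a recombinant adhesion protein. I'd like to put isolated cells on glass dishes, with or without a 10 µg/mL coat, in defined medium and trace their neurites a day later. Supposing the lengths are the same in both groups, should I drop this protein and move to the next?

Best answer: A quick "inactive" verdict could discard a functional protein. In sparse embryonic chick sensory cultures, the adhesion protein ALCAM gives no longer axons than bare glass, yet supports growth when tethered on a nonstick surface.

Snails could differ, as results already do between labs, so compare bare glass, any underlayer alone, a positive control, and doses reaching well below 1 µg/mL. If blanks do as well and dose barely matters, confirm that the protein bound. Then try tethering it on a blocked surface whose protein-free control stays empty, and decide from that.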